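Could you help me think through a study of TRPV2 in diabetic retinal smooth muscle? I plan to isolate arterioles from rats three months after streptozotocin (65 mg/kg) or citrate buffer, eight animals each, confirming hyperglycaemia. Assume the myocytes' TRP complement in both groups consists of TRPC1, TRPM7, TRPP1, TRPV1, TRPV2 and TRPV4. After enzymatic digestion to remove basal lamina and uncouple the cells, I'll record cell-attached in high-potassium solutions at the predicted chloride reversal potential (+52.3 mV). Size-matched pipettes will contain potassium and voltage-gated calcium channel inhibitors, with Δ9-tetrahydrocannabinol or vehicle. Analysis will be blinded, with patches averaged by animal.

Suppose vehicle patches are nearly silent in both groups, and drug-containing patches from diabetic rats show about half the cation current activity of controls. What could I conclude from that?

I picture a myocyte that has spent three months in hyperglycaemia, then undergoes isolation, digestion and a wait in recording solution. Rapid glucose-dependent signalling may fade, but established changes in channel abundance should largely survive a few hours, and fading would tend to shrink the difference. Digestion would have to damage diabetic cells preferentially to create a twofold gap. With matched treatment that seems unlikely, especially as their basal lamina tends to be thicker.

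Once patched, the cell keeps its cytoplasm, while high potassium brings its resting potential near zero in both groups. Chloride current is minimised at the chosen voltage, and potassium and calcium channels are inhibited.

The patch then meets tetrahydrocannabinol. I would worry about TRPA1 or TRPV3 responding, but neither is present. The other listed channels respond weakly or are not established targets, and nearly silent vehicle patches exclude much background activity. These channels would need to carry a large share of the evoked current to explain its halving.

I would conclude that diabetes roughly halves agonist-evoked channel activity in these myocytes, most likely reflecting reduced functional TRPV2. That leaves open whether there are fewer surface channels or each opens less readily, and whether pressure-evoked constriction is impaired.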